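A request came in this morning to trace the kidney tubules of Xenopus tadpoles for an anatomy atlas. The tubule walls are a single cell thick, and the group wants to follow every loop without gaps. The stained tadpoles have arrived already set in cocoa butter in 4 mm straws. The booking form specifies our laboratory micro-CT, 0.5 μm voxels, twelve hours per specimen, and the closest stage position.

Twelve hours at the closest position, in a bare straw, is what catches my eye. Those walls will be exposed to radiant heat all night and could fade or fold, leaving false breaks in my tracing. Ordinarily I would rely on a settling period and projection registration, but the heating continues after the wait, and registration cannot unfold a tubule.

So I will jacket each straw with reflective Mylar, which sheds radiant heat and lets the beam through. I will begin with a few tight-fitting layers over the tadpole, anchored clear of the field, and turn the stage once to see that nothing catches. After equilibration, I will look for motion between matching views several minutes apart. Any creep calls for extra layers or distance.

I cannot say how much tadpoles will benefit, as the evidence is slim. A surplus animal, scanned with its jacket before going without, should help me judge.

The butter can stay. Its crystals should give a featureless backdrop, so I will try a plain threshold and confirm the walls in histological sections.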